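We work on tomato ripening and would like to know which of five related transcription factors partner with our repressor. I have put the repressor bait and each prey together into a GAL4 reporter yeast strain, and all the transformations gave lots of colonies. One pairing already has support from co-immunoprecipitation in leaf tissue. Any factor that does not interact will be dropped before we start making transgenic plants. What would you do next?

Because a negative eliminates a candidate, test 100 colonies one by one for every pairing. True partners sometimes trigger the reporters in only one colony in five to one in twenty. At one in ten, a routine triplicate comes up empty nearly three quarters of the time, and a mixed inoculum obscures how many colonies responded. This behavior is documented for just one protein pair and its fragments, so begin with your supported pairing to see whether it applies.

Lightly patch each colony onto a numbered position on X-α-Gal agar without tryptophan, leucine, histidine and adenine, with a duplicate selecting only for the plasmids. Give both empty-vector controls the same treatment and sample size. Read all plates together after three to five days, and calculate the share of viable colonies showing blue growth.

Keep any factor that exceeds its controls by Fisher's exact test in two independent transformations, even if responders are a small minority, and verify those minority cases biochemically. For a factor with no responders, write "not detected" and give 3/n as the approximate 95% upper bound.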